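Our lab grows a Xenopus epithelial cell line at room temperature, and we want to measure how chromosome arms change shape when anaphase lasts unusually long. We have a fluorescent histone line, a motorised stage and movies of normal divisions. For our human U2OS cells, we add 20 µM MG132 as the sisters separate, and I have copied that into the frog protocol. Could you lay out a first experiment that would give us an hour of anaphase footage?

First find out how long before anaphase the frog cells need the drug, by dosing a group of metaphase cells together and following each one. Inhibition has to begin after enough securin has been destroyed for separation, but while cyclin B remains. Addition at onset, or 1–2 minutes before, achieves that in U2OS and RPE1 cells. Drosophila S2 cells need roughly 30–60 minutes of lead and exit normally if dosed at onset. The S2 figure rests on few cells at one dose, and neither timing can be assumed for yours.

1. Mark many metaphase cells in drug-free medium at your usual temperature. Do not favour those that look ready to separate.
2. Acquire one baseline round, add MG132 to 20 µM and record the time. Leave the drug in.
3. Image all positions about every five minutes for at least two hours. Film an untreated dish too.
4. For each cell, calculate lead time as anaphase onset time minus addition time.
5. Use whole movies to score normal exit, anaphase arrest or metaphase arrest. An anaphase-arrested cell keeps separated, condensed chromatids and forms no nuclei long after controls have exited.
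6. Plot outcome against lead time, listing cells that never separate alongside. Look for a window between the normal exits and the point when anaphase entry stops.
7. If that window is near zero, dose individual cells at onset. If it is much later, continue dosing groups and keep the cells that separate within it, accepting losses on both sides.
8. In a spare dish, add 10 µM RO-3306 after 30–60 minutes of arrest. Almost immediate exit supports an arrest maintained by Cdk1.

Film the selected cells faster if your shape measurements require it. Watch for a return to a metaphase-like arrangement, and compare the arms with those in untreated anaphases, because this is an anaphase-like state with persistent Cdk1 activity.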